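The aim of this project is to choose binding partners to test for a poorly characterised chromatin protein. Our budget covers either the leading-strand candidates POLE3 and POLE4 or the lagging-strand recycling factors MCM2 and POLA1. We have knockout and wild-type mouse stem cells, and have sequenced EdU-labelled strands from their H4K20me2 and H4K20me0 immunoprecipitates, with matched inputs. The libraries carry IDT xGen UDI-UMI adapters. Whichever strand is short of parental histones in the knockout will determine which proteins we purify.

We will score partition as (R − F)/(R + F) and verify its orientation with a known control before choosing any proteins. Here F and R denote signal from fragments with read 1 on the forward and reverse genomic strands. With xGen UDI-UMI adapters, the sequence read is reported to be complementary to the nascent strand. Using the customary (F − R)/(F + R) would then produce a convincing profile that sends the entire budget to the wrong pathway.

**Processing.** We will first check whether our software already exchanges strands, since a second correction would undo the first. Each strand will be expressed as counts per million in 1 kb windows and averaged over 30 windows on either side. We will subtract the matched stranded input, set negative values to zero and exclude windows where both strands are below 0.3 counts per million. Partition will then be calculated and averaged around initiation zones mapped by Okazaki fragment sequencing.

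**Orientation.** Support for the inversion is limited to a methods note citing the manufacturer, with no direct adapter comparison. We will therefore prepare H4K20me2 libraries from MCM2-2A cells using the same adapters and pipeline. Their strong leading-strand bias should appear as negative scores left of initiation zones and positive scores to the right. A mirror image will require reversing the sign for all samples. Neither reproducibility nor opposite H4K20me2 and H4K20me0 profiles can replace this check, because both survive an inverted sign.

**Decision.** If knockout H4K20me2 favours the leading strand after validation, the lagging strand is relatively depleted, and we will test MCM2 and POLA1. If it favours the lagging strand, we will test POLE3 and POLE4. A symmetric profile will support neither choice. Because partition is only a ratio, any claim that histones are lost rather than redirected will require spike-in-normalised ChOR-seq of parental marks.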